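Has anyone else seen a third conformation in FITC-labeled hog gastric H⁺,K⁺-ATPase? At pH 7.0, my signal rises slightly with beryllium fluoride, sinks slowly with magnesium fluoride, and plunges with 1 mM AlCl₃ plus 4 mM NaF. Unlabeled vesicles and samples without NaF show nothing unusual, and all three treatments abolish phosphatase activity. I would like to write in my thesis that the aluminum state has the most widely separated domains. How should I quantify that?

Your plunge occurs in the only cuvette where FITC meets aluminum fluoride. At those concentrations, the mixture causes heavy, apparently nonspecific quenching, so you cannot translate it into domain separation. Each of your controls omits one of the two necessary ingredients. Lost activity shows that the inhibitor binds, without explaining the lost light.

Take that curve out of the comparison and pursue the state through structures or radiolabeled antagonist binding.

Then add the missing reference: true E2P, formed with 5 mM MgCl₂ and 5 mM phosphate without potassium. Express it and your other two curves as 100 × (plateau − baseline)/baseline after dilution and drift corrections. Expect phosphate and beryllium fluoride to rise by somewhat under a tenth, and magnesium fluoride to fall about as far. Give the latter around ten minutes.

Direct attack on the dye is only suspected, but you can check for interference by adding the whole aluminum mixture to free dye and denatured labeled vesicles at verified pH. Don't subtract the result, since attached dye may respond differently.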